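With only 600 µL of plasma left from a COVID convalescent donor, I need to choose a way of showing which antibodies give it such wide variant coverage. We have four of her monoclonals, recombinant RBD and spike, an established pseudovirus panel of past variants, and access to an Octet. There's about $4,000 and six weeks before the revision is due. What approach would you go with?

I would deplete the plasma of RBD antibodies, test what remains on your pseudovirus panel, and use Octet competition to link that activity to your four monoclonals. This should fit your time and budget with plasma to spare.

- In week one, run the monoclonals singly and pooled across the panel, and bin them on the Octet. This costs no plasma. Rehearse the depletion with monoclonals spiked into negative plasma.

- In weeks two and three, treat 100 µL each of heat-inactivated plasma with RBD, spike or control magnetic beads. Start with about 20 to 50 µg of antigen per round for two or three rounds, and confirm removal by ELISA. Test the fractions in duplicate against five or six informative variants. Starting at 1:50 takes roughly 6 to 10 µL per virus, depending on well volume.

- In week four, spend about 100 µL on competition. Expose immobilized spike or RBD to diluted plasma, then measure how much binding of each monoclonal is blocked. Include prepandemic plasma and self-competition controls.

- Keep the remaining 200 µL and two weeks for repeats and writing.

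Match dilution across all fractions, and run buffer through antigen beads as a control, since leached RBD can itself inhibit entry.

If RBD depletion removes the breadth, the plasma blocks your broad monoclonals, and their pool reproduces its variant profile, you can say that antibodies like these probably account for the coverage. If only spike depletion removes it, look to NTD, S2 or quaternary epitopes.

Competition shows overlapping binding rather than contribution to neutralization. If you already know escape mutations for these antibodies, order two or three mutant spikes now, because a drop in plasma titer against them would be stronger evidence. Serum antibody proteomics is the better choice only if reviewers demand proof that these exact clones circulate, and it would strain both your budget and your deadline.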